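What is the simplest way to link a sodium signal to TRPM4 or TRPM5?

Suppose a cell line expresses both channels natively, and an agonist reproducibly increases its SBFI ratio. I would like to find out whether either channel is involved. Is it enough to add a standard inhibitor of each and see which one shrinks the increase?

No, start with separate, qPCR-verified knockdowns, plus mock and non-targeting controls. Compute R(agonist)/R(vehicle) − 1 from each group's ratios and look for a reproducible drop.

Inhibitors can move this readout themselves. Nicotine can lower the baseline, and 9-phenanthrol overlaps SBFI spectrally. In HGT-1 cells, 500 μM TPPO roughly matches the signal from 3 mM caffeine and doubles it when combined, although caffeine's effect mostly requires TRPM5. Failure to inhibit therefore cannot exclude the channel. Other doses and lines may differ, so always test the inhibitor without agonist.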